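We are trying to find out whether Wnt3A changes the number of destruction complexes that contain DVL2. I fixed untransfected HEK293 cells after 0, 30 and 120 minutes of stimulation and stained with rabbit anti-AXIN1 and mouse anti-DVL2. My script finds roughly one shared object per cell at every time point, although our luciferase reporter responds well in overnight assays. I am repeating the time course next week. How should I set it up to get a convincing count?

Add a stain for E1B-55k at every time point, using a direct conjugate if antibody hosts clash. HEK293 cells constantly produce this adenoviral protein, which draws native AXIN1, DVL2, APC and tankyrase into a 1–4 µm body beside the nucleus, usually one per cell. Your script may be counting that body throughout while overlooking fainter foci. Not every lab sees it clearly, so let the stain decide, since position cannot.

Threshold the new channel against E1B-55k-negative cells, build a three-dimensional mask, and fill its hollow centers. Tally AXIN1/DVL2 objects touching the mask as E1B-associated. Only then choose thresholds for the remaining foci, which are candidate complexes. Follow both classes and the diffuse signal in 100 or more cells per time point.

Run two independent E1B-55k siRNAs beside a control, verifying depletion by blot at around 72 hours. Include them in the luciferase assay, where depletion may roughly halve maximal induction. Then confirm the time course in an unrelated Wnt-responsive line without E1B-55k, because masking leaves the proteins sequestered.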